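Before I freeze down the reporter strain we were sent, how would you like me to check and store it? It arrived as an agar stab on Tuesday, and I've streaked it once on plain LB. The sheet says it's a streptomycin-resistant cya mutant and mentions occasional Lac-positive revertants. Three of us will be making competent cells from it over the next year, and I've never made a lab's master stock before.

Freeze it this week from a single colony that you've shown is Lac-negative. It sounds like BTH101, but check the name on the sheet. Restreak on LB with 100 µg/mL streptomycin, 40 µg/mL X-gal and 0.5 mM IPTG, and grow at 30°C for two days. Pick three well-separated white colonies, avoiding any blue or unusually large ones.

Grow each overnight in LB with streptomycin. Mix with an equal volume of sterile 40% glycerol and freeze 1 mL portions in screw-cap cryovials at −80°C, about five per clone. Plate dilutions of those same cultures on indicator plates, and check that they don't grow on ampicillin or kanamycin. Keep a clone that stays white. If it's for two-hybrid work, also confirm that it turns blue with the zipper pair and stays white with empty vectors.

Set aside two vials as masters, ideally in separate freezers, and give each person a working vial. Label them with strain, clone, date and initials. Streak from one after a few days to confirm recovery, and keep the stab until then.

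For each batch of competent cells, scrape the frozen stock without thawing it, streak on indicator plates and start from a white colony. Plate a little of the finished batch too, since revertants can arise in any culture and will look like positive interactions.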